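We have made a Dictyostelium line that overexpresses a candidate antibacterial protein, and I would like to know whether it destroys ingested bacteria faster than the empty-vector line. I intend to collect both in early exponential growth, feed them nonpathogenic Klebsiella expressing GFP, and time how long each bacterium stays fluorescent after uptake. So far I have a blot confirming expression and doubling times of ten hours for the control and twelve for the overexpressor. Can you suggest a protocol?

Change the harvest so that your control is slower. Near 7 × 10⁵ cells/mL, ordinary amoebae already finish in 3–5 minutes, so even an effective protein has little chance to show an advantage. Growth to 2–5 × 10⁶/mL can stretch the half-life to around 17 minutes without obviously harming ingestion.

1. Begin with the empty-vector line only, collected at 0.7, 2, 3.5 and 5 × 10⁶/mL. Select the lowest density at which median fluorescence survival is 15–20 minutes and cells move and eat normally. Settle this before testing the overexpressor. The effect is known from one amoeba background and one bacterial strain, and its cause is unknown, so this calibration matters most.

2. Bring both lines to that density together, seeding at target / 2^(growth time / doubling time). For 3 × 10⁶/mL after 24 hours, your control needs 5.7 × 10⁵/mL and your overexpressor needs 7.5 × 10⁵/mL. Equal seeding would leave the control denser and could create a false acceleration.

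3. Wash both partners in phosphate buffer at pH 6 with 100 mM sorbitol, and use one amoeba for every three settled bacteria.

4. Acquire five planes, 3 µm apart, every 30 seconds for two hours. The stack separates true GFP loss from defocusing.

5. Aim for eight independent experiments, each with its own control and about 30 bacteria per line.

6. Plot Kaplan–Meier curves starting at engulfment, censoring bacteria that remain fluorescent when tracking stops. Integrate over 0–75 minutes and compute 100 × control area / overexpressor area. Each experiment is one replicate, and values above 100 indicate acceleration.

7. Verify that the controls remained slow, that the advantage does not follow harvest counts, and that phagocytosis and macropinocytosis are comparable.

Describe any gain as applying to dense cultures, since sparse ones may behave differently.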